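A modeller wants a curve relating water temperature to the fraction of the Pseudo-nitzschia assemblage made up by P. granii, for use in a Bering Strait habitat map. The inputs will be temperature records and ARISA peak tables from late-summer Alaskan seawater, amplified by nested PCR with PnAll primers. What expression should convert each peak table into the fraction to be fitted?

Each amplified template contributes signal: confirmed Pseudo-nitzschia (T), unassigned products (U), and commonly Fragilariopsis oceanica at 190 bp (F). For P. granii signal g,

g/(T+F+U) = (g/T) × T/(T+F+U).

Dividing by everything therefore shrinks the fraction, just as counting everything inflates richness. Because F's share tends to rise in colder, saltier water, the shrinkage could mimic a temperature response.

So classify calibrated peaks first, with T covering 142, 147, 150/151, 168, 178 and 180 bp. Try g/T first, labelled as confirmed species only, since U may include real Pseudo-nitzschia. Fit both versions to see whether the curve moves, and supply F and U separately as shares of total signal.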